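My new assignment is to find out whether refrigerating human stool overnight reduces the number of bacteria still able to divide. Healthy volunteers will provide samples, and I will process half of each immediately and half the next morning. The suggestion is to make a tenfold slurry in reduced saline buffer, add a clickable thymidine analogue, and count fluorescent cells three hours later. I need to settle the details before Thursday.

Could even the fresh half label in that slurry? It amounts to cells in diluted fecal liquid, which yields essentially no EdU signal with mouse samples. Two blank readings could make refrigeration look harmless, and more buffer is unlikely to help.

So the cells need broth. For mice, equal parts of supernatant and reduced, hemin-containing BHI perform about like broth alone. I cannot assume that ratio transfers, since the evidence is from one laboratory's healthy animals. Before Thursday I will test fresh stool at 0, 25, 50, 75 and 100% broth, then keep the smallest share that approaches the full-broth signal for both halves.

Each tube gets washed cells at 1:10 and 20 µM EdU, held anaerobically at 37°C for three hours. Fixation in 40% ethanol, clicking with 5 µM far-red azide, washing and SYBR Green staining follow. I will subtract the clicked no-EdU background from each positive fraction and compare halves within donors.

What I get is replication potential in that medium, which suits a storage question, although some growing taxa will stay unlabeled.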